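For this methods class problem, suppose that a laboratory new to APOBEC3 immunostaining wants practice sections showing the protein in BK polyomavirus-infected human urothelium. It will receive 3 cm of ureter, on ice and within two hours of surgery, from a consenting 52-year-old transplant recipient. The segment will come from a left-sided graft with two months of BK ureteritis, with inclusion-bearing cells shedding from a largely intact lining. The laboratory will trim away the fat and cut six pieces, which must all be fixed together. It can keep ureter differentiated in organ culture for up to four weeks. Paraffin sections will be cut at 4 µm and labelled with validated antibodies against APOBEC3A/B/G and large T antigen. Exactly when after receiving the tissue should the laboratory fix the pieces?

The obvious choice is to fix on arrival, so let's consider whether culture would buy us anything.

If we were infecting healthy ureter, we would need to wait for viral protein expression and the host response. This graft has had BK ureteritis for two months, however, and the inclusions show that infection is already advanced in some cells. Large T antigen and any accompanying APOBEC3 increase have had time to appear. Nor should we have missed a brief peak, since an ongoing infection contains cells at different stages.

Could shedding have removed the cells we need? The lining is largely intact, so we should still have attached infected cells, and six pieces give us a reasonable chance of catching patchy disease. Two hours on ice is unlikely to erase either protein. Culture could instead let more infected cells detach or alter APOBEC3 expression, even with differentiation preserved.

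We should also ask whether a positive section could mislead us. The antibody recognises three related proteins, so infiltrating leukocytes may stain, and inflammation could raise the signal in uninfected urothelium. But morphology and the planned large T staining will let us locate infected epithelium. For practice sections, we only need to see the protein there, without proving what induced it or which family member it is.

We should therefore fix all six pieces immediately on receipt, as soon as the fat is trimmed and the pieces are cut, with no time in culture. We can be very confident in that timing, and reasonably confident of finding APOBEC3 staining in patches of large T-positive urothelium.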